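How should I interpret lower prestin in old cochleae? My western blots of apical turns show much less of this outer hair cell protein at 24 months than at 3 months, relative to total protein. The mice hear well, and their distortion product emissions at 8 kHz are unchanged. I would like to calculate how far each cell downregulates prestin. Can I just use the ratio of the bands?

Best answer: That ratio could mistake missing cells for downregulation. Well-hearing old mice can lose half or more of their apical outer hair cells while emissions hardly change. Evidence across strains is thin, so check yours.

Stain opposite ears or matched cochleae with phalloidin and anti-myosin VI. Count outer hair cells per 100 micrometers throughout the region you blotted, since the base may be spared. Express prestin per equal cochlear length, then divide its old/young ratio by the old/young cell density ratio. Without counts, report lower tissue prestin and make no per-cell claim.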